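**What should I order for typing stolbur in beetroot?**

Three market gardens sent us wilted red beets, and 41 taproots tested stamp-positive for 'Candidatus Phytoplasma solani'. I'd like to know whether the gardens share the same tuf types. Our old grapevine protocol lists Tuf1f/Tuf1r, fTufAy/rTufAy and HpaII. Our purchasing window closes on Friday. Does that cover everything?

**Best answer:** Add the primers fusAF1, fusAF2 and tufBR1, plus the enzyme TaiI. Your current primers could leave around half of your infected roots untyped, possibly more in red beet, which would gut the comparison.

Start with your nested PCR and look for roughly 940 bp on 1% agarose. Wherever that band is missing or barely visible, go straight back to the extract and run fusAF1/tufBR1, followed by fusAF2/tufBR1. You can expect to get most of those samples back. A gradient on a known positive will give you annealing temperatures.

Split every product between HpaII (37°C) and TaiI (65°C), because HpaII alone lets tuf-d pass as tuf-b. Read the digests on 8% polyacrylamide against references for all three types. Amplicon sizes differ between systems, so make a reference set with each.

Keep any stubborn negatives as stamp-only genotypes, and note which primers typed each root. Why the standard reaction fails is unresolved, and the alternative's track record is as a fallback, so try it on a subset before using it exclusively.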